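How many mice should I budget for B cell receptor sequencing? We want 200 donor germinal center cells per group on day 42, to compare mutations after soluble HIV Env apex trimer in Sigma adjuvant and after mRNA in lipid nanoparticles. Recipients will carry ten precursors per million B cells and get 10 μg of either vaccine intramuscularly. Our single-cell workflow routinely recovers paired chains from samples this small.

Best answer: People usually worry about losing scarce cells during library preparation, but your workflow already handles that input.

Your calculation rests on something earlier, which is that two different products will both perform under one procedure. If that procedure falls outside the range in which one of them works, its yield can collapse while the other looks fine. Fungal geneticists meet this with Aspergillus, where normal strains fruit on taped plates but hmbB mutants are nearly barren. Deep, unsealed agar lets the mutants make some full-sized fruiting bodies, probably because the oxygen supply suits them better.

Your taped plate is the intramuscular injection. It serves mRNA well, but at your precursor frequency this protein formulation yields very few donor germinal center cells, even late. You could use many more mice, still miss your target, and wrongly decide that protein cannot support maturation.

Change the route before fixing the numbers, because the same protein dose primes intraperitoneally and the response lasts to day 42. Combine 10 μg in 100 μL of PBS with 100 μL of adjuvant, mix for at least 25 minutes, and inject it all intraperitoneally. Sort from spleen, keeping draining nodes for the mRNA group, and describe any mutation differences as differences between regimens. Size the groups from a pilot's day 42 cell recovery, and include intramuscular protein only as a small route control.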